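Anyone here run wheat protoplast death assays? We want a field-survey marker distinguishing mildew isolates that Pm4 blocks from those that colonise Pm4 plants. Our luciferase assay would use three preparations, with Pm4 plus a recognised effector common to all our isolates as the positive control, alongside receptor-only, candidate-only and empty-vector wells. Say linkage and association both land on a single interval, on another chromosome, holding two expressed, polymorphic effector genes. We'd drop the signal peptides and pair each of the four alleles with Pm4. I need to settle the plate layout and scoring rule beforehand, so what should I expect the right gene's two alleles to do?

The positive control gives me pause. If every isolate carries an effector that Pm4 recognises, then the isolates that colonise Pm4 plants do so despite carrying it. Something must prevent that recognition from stopping them, and the mapping places the difference on another chromosome, which argues against variation in that effector's own sequence or promoter.

It is tempting to treat all effector candidates as triggers, expecting the allele from blocked isolates to kill with Pm4 and the other to do nothing. But effectors can also suppress immunity. Losing a second trigger would leave the common one in place, so it would not readily explain virulence. An active suppressor in the colonising isolates would. In that case, all four pairwise combinations could stay bright, and the right gene would be discarded along with its neighbour.

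Removing signal peptides is appropriate for proteins acting inside the host cell, and the receptor-only and candidate-only wells cover autoactivity and toxicity. What the layout lacks is a death response for the candidates to inhibit.

In each of the three preparations, I would therefore add replicate wells containing Pm4, the recognised effector and each candidate allele, keeping the planned pairs and controls. The reference would be Pm4 and the recognised effector with an inert protein construct replacing the candidate, at equal DNA amounts, so that competition for expression cannot pass for rescue. I would use an effector dose giving clear but submaximal death, since an overwhelming trigger could hide suppression.

For scoring, divide each three-component signal by its matching Pm4-plus-candidate signal, treat the inert reference likewise, and compare log ratios with preparation as the replicate. Call a gene a hit if its allele from colonising isolates restores luminescence above both the reference and its other allele in all three preparations.

My expectation is that neither allele of the right gene kills with Pm4 alone, while the colonising allele rescues and the blocked allele rescues weakly or not at all. Build the marker on the polymorphism distinguishing that pair.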